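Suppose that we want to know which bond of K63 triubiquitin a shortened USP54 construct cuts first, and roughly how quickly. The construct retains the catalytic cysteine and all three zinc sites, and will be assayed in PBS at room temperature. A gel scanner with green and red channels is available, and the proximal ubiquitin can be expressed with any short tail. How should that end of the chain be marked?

Marking a substrate brings new chemistry within reach of the enzyme. If the marker can bind groups on which the enzyme depends, observing the reaction may slow it. Labels must therefore be judged on compatibility as well as convenience.

The convenient choice would be a tetracysteine tail with FlAsH, an arsenical that binds thiols. An enzyme with an essential cysteine and zinc sites gives grounds for caution, and FlAsH does in fact impair USP54, although this mechanism remains conjecture. Cleavage would read low, and we might blame the truncation.

We therefore use TAMRA–maleimide. Replace the acceptor ubiquitin's final glycine with a tail containing one cysteine. Join a tenfold excess of it to 180 µM K63 diubiquitin using E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C, and isolate the trimer by cation exchange. Label with 1.1 equivalents of dye for one hour, quench with 5 mM DTT, and remove free dye. Early fluorescent monoubiquitin will then indicate proximal cleavage, and early fluorescent diubiquitin distal cleavage.

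Establish the enzyme concentration on unlabeled chains, beginning at 300 nM with 3 µM substrate. Before adjusting it further, confirm by Coomassie that labeled and unlabeled chains disappear at the same rate.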